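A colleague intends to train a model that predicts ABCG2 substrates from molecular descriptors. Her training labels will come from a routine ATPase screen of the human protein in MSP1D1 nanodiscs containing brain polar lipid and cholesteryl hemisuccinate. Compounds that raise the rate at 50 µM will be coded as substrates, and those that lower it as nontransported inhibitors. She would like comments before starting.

The second coding rule needs to change. It would enter topotecan as a nontransported inhibitor, although ABCG2 transports it. At 50 µM, that drug decreases hydrolysis in such discs at a 4:1 ratio of lipid to hemisuccinate, and increases it in liposomes. How many other compounds share this behavior is unsettled. Any that do would teach the model the wrong class, and cross-validation against the same labels would not expose the mistake.

She should initially record a decrease simply as a lower disc rate. Each such compound should then be tested at 50 µM in ABCG2 liposomes, with the result normalized to compound-free liposomes. The much higher basal rate of the discs makes them an unsuitable reference.

She should also measure accumulation of the compound itself in the liposomes, with and without ATP, using estrone-3-sulfate to confirm that they transport. ATP-dependent accumulation earns a substrate label. Its absence does not automatically earn the opposite label, as the assay needs validating for each compound.

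I recommend proceeding with these additions and keeping unresolved compounds out of the training set.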